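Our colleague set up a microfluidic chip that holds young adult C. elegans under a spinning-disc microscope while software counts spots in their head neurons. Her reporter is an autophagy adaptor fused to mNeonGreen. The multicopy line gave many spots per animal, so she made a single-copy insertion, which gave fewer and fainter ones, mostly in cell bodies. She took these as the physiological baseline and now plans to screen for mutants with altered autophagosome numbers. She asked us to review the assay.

Cell-body spots that weaken at single copy without disappearing are just what unfused mNeonGreen can produce. It is monomeric in vitro, yet forms largely immobile foci in these neurons. Lowering the dose has therefore not validated the reporter, and moving the tag would not either. The software will count tag aggregates as readily as autophagosomes.

Before screening, she should run a tag-only line through the same chip, matching promoter, expression level, neurons and age. She should keep the images unsaturated and compare spot size and frequency using identical detection settings.

She should also rebuild the single-copy reporter with monomeric EYFP, confirming the A206K substitution, and compare the fusions at similar expression. That tag stays diffuse even when overexpressed, whereas ordinary EYFP and mCherry can form foci.

The screen can proceed if the spots survive the swap, are absent from the matching tag-only control and agree with an independent autophagosome marker. Meanwhile, they remain possible tag aggregates. How often mNeonGreen forms foci is poorly established, so only her own control can supply that background.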